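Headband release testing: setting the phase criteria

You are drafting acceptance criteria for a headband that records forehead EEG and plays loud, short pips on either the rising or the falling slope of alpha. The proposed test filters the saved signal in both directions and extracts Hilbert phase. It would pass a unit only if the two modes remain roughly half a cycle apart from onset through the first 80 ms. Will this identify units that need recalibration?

**Expected symptom.** Working units will fail this test. Zero-phase processing places the mean phases on target at onset, then brings them within a few tens of degrees of each other near the auditory P1, at about 60 ms. A causal estimate from the same recording leaves them close to half a cycle apart.

**Cause.** Filtering in both directions draws on future samples. Later evoked activity probably spreads backward and drags both modes toward one phase.

**Procedure.**

1. Save raw EEG with markers for sound onset, and find the wearer's alpha frequency.
2. Obtain the usual zero-phase estimates at onset and at P1.
3. For the same trials, cut raw windows ending at each of those times. These feed a causal method, the endpoint-corrected Hilbert transform.
4. Fourier transform each window, set the negative frequencies to zero, and double the positive frequencies.
5. Multiply by the complex response of a causal band-pass with edges at 0.75 and 1.25 times the alpha frequency. For 10 Hz alpha, use 7.5 and 12.5 Hz.
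6. Apply the inverse transform and keep the angle of the endpoint.
7. For each mode, method and time, calculate the circular mean as the angle of the average of exp(iφ), where φ is each trial's phase.
8. Compare the onset means with their targets, using a tolerance fixed before testing.

**Interpretation.** Only onset belongs in the pass criterion. Investigate a unit that misses there. Enter the P1 values in separate, informational columns for the two methods, and describe neither as a confirmed measurement of the wearer's alpha phase.

**Action.** Delete the 80 ms requirement and write: "A unit passes phase targeting when both estimates place both modes within tolerance at sound onset." Accept such units without recalibration, even when their P1 estimates disagree.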